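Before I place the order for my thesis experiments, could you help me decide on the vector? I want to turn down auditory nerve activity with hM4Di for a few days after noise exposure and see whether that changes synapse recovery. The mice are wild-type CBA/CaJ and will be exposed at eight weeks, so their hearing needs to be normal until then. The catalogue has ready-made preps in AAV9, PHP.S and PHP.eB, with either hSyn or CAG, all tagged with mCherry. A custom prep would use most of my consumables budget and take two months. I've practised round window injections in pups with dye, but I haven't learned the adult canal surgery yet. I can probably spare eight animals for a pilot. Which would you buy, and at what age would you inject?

I'd buy the ready-made PHP.eB-hSyn-hM4Di-mCherry, checking that it isn't Cre-dependent, and inject at P1 to P2. Neonatal ganglion neurons transduce well, hearing usually survives, and you already know the route. CAG would add substantial hair cell expression. AAV9-hSyn is my second choice, and a custom prep isn't justified yet.

Order one aliquot for the pilot:

1. Inject six pups with about 1 µl near 10^13 vg/ml through the round window, and two with vehicle.
2. At seven to eight weeks, confirm normal ABRs and DPOAEs.
3. Record before and after deschloroclozapine, starting at 0.1 mg/kg intraperitoneally. Follow recovery to plan repeat dosing.
4. Count labelled neurons and CtBP2/GluA2 synapses in the region your noise will damage. Check the opposite ear and brainstem too, since virus escapes through the cochlear aqueduct and could reach efferent neurons.
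5. Score mCherry along the inner hair cell row, where hM4Di could affect synapse recovery directly. hSyn can express there with PHP.S in gerbil pups, though your vector may differ in mice.

The biggest risk is that hM4Di may suppress release in the cochlear nucleus without reducing firing in the cochlea. Smaller later waves with an unchanged wave I would suggest this, so settle whether that tests your hypothesis before buying more.

If hair cells are labelled, lower the dose. Adult canal injection is worth learning if brain spread is substantial, though neuronal transduction is often poorer. In the main study, include mCherry-only animals given the same ligand.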